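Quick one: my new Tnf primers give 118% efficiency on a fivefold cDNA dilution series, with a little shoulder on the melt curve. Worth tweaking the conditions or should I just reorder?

I'd order a different pair, since primers cost less than a day of optimising. That efficiency plus a shoulder suggests primer dimer or a second product. Choose two validated or Primer-BLAST designs spanning an exon junction, with 70 to 150 bp products.

Meanwhile, look at your existing run. If the shoulder grows with dilution or appears in the water wells, it's probably dimer, so try 200 nM primers and annealing 2°C higher. If dropping the most concentrated point brings efficiency within 90 to 110%, that suggests inhibition, and diluting the cDNA should fix it. Keep this pair only if it reaches that range and gives one band on a 2% gel.

Use cDNA from LPS-stimulated macrophages for the next curve, so the dilute points still contain enough Tnf.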